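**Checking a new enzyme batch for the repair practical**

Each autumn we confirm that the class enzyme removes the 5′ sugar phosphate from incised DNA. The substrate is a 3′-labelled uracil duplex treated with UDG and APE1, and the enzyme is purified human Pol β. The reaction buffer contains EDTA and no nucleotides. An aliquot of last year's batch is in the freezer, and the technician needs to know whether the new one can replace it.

Most people would use the buffer as it stands, and here that is right. Omitting metal and nucleotide hides the activity of *Bacillus subtilis* LigD, which needs the one-nucleotide gap filled first. Pol β has no such requirement.

1. Incubate equal amounts of each batch with substrate, because this lyase acts directly at the gap.
2. Include a no-enzyme tube, because the sugar also leaves spontaneously.
3. Add fresh NaBH₄ to 100 mM on ice to preserve unreacted substrate.
4. Run 20% urea-PAGE to separate the bands, and compare blank-corrected product fractions.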